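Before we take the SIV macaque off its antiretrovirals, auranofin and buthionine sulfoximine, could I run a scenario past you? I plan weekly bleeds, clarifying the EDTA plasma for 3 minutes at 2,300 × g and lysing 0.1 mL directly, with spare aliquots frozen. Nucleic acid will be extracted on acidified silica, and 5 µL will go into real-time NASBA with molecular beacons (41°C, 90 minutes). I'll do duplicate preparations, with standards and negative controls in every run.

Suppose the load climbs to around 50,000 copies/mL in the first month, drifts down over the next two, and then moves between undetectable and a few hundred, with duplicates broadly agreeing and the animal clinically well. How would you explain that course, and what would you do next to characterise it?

Suppose we called this viral control and were wrong, although every standard and negative looked fine. Working backwards, what couldn't they see? They wouldn't reveal RNA loss or inhibition in an individual plasma sample, which could give us a false low.

To turn 50,000 copies/mL into a few hundred, we'd need a roughly hundredfold loss, in both preparations, week after week, from an animal whose earlier plasma amplified well. EDTA plasma suits this chemistry, silica washing removes most inhibitors, and that brief spin won't pellet virions. An occasional failed tube is plausible, but it wouldn't draw a gradual decline with agreeing duplicates. Spiking a spare aliquot would check this cheaply.

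The standards also can't see the virus mutating under a primer or beacon. That would affect both duplicates, but it requires a badly detected variant to replace nearly the whole population, which is unlikely with a conserved target.

Then we have the small input. If we elute in, say, 50 µL, each reaction represents 10 µL of plasma, so a few hundred copies/mL is only a few molecules. Flickering between positive and undetectable could therefore be sampling around a steady low level. That limits what we can say about individual blips, but it can't conceal a high load.

So we'd read this as a real rebound followed by post-treatment control, most likely immune-mediated, with virus persisting. It isn't eradication, and one animal can't establish that auranofin and buthionine sulfoximine caused it. Next we'd keep monitoring off treatment, quantify the low samples by larger-volume RT-qPCR against a second target, and follow CD4 counts. We'd measure cell-associated SIV DNA and replication-competent virus in blood and lymphoid tissue, assay SIV-specific T cells, and type for protective MHC alleles. If control holds, a rebound on transient CD8 depletion would be strong evidence that CD8-bearing cells maintain it.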